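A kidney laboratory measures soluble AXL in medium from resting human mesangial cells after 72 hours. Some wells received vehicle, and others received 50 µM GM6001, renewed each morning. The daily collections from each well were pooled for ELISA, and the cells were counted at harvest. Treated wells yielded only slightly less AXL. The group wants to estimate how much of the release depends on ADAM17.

Start with what accumulates. In a simple model, receptor released per cell is S = (a + b)t, where a is the ADAM17-dependent rate, b covers other routes and t is time. A treatment removing a fraction e of the first rate gives a fractional reduction R = e × a/(a + b).

A small R therefore means either a small contribution or a small e. For GM6001 or BB-94, e cannot be assumed large, because even high doses renewed daily can spare most ADAM17-dependent constitutive shedding. The evidence is narrow and the cause unknown, so check your cells with a treatment whose effect on ADAM17 you can verify.

That leads to stable knockdown. Use two independent lentiviral shRNAs, blot for depletion at both ends of collection, and calculate R = 1 − S(knockdown)/S(non-targeting). Reduction with both supports dependence, though not direct cleavage. Exclude a major contribution only when depletion is strong and the confidence interval rules out a meaningful R.

For independent support, overexpress TIMP-1, TIMP-2 and TIMP-3 separately. ADAM17 dependence predicts inhibition by TIMP-3 alone. Measure caspase-3 too, since apoptosis also changes S.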